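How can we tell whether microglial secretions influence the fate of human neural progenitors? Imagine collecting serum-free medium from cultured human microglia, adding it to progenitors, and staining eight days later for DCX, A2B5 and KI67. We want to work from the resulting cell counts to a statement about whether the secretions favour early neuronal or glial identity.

Start with what is counted. If a well contains N cells, of which M carry a marker, its positive fraction is f = M/N. The estimated effect is

D = f(conditioned medium) − f(cell-free medium).

It is tempting to assume that base medium and passage cancel, since both wells share them. They cancel only if they leave the response itself unchanged.

That assumption fails in a related system. In a human embryonic stem cell-derived neural stem cell line given monocyte-conditioned medium, D is positive for DCX and A2B5 in KnockOut DMEM/F-12/B27 and about zero in Neurobasal/B27. For KI67, it is negative in both. At passages 20–30, D remains positive for DCX but vanishes for A2B5. Microglia and your progenitors may behave differently, so allow D to depend on these conditions and design accordingly.

1. Use progenitors below passage 10, since losing one marker's response could make a broad effect look purely neuronal.

2. Put both bases on one plate, each with 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic. A fall in KI67 cannot tell you whether a base will show differentiation.

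3. Condition serum-free medium for 48 hours, borrowing the monocyte timing as a starting point. Incubate cell-free medium identically and confirm microglial viability.

4. In each base, give replicate wells 25% conditioned medium, 25% cell-free medium or a known differentiation inducer. The inducer tests whether the markers can rise at all.

5. Exchange 80% of the medium on day 4 and count on day 8.

6. Calculate D separately for each base. Inspect M and N too, since f also rises when marker-negative cells grow less or die.

If D is near zero in both bases, with viable microglia and a working inducer, accept a negative for these conditions. If DCX or A2B5 rises, report an early-marker response with any base dependence, and continue with low-passage progenitors in a responding base.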